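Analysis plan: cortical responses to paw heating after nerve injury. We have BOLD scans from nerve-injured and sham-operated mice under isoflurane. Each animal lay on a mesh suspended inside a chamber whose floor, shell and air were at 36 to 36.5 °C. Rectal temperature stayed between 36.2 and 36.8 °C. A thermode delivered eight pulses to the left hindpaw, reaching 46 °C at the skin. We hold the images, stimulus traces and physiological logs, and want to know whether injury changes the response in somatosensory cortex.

Compare the groups with a standard general linear model, treating the periods between pulses as the unstimulated baseline.

That baseline would be doubtful if a heated floor had kept the mice warm in cooler air. A small patch of belly must then take in enough heat to cover the whole body's deficit, and the contact can reach a noxious 44–47 °C despite a normal rectal reading. These mice lay on mesh in air close to core temperature, with no surface of the chamber above 36.5 °C. The warming system could not have created such a hot spot, so it calls for no extra measurement, correction or caveat.

The analysis will proceed as follows.

1. With group labels hidden, review the images and logs. Apply exclusion criteria fixed in advance for motion, unstable breathing and failed stimulation.
2. Correct for motion, register each brain to a mouse atlas, and apply the same smoothing and drift removal to all animals.
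3. Build the stimulus regressor from the recorded pulse timing, convolved with a hemodynamic response suitable for mice. Include motion parameters and account for temporal autocorrelation.
4. Extract percent signal change from the right hindlimb somatosensory cortex. Define this region from the atlas so that its selection is independent of the result.
5. Compare injured and sham mice with a two-sided Welch's t test, using one estimate per mouse because pulses within an animal are not independent replicates. Report individual values, the mean difference and its 95% confidence interval.
6. Present any whole-brain comparison as exploratory, with correction for multiple testing.

The methods section will give the anesthetic dose, chamber settings, rectal range and stimulus temperature at the skin. A group difference will be interpreted as an effect of injury on the heat-evoked BOLD response under isoflurane.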